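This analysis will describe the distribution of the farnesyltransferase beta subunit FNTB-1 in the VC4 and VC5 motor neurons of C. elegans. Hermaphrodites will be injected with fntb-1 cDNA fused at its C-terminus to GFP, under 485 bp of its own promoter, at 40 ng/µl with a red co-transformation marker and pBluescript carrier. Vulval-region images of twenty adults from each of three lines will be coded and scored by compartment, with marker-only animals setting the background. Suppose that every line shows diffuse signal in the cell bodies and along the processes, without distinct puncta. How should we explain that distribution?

Let's imagine that all three lines agree, the background is clean, and our description is still wrong. What could we have missed? Marker-only animals cannot tell us whether the fusion works, and a tagged subunit that failed to pair with FNTA-1, or released free GFP, could also look diffuse.

For that to change our answer, native FNTB-1 would have to be concentrated somewhere that the fusion cannot reach. We have little reason to expect this. Farnesyltransferase is a soluble alpha-beta heterodimer, and its beta subunit has no transmembrane segment. The C-terminal CaaX motif that a tag would block belongs to the enzyme's substrates, so we are not covering a lipid-anchoring signal on FNTB-1. Even a loss of activity would be unlikely to move it to another compartment. Rescue of an fntb-1 mutant would establish function, but our description depends little on that.

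We might also worry that a multicopy array makes enough excess subunit to hide a small bound pool. That is possible, so we cannot exclude minor or transient membrane association. Hiding a predominantly punctate distribution is much less likely, given the enzyme's solubility and the same pattern in lines that probably differ in expression.

We should explain the signal as that of a soluble, largely cytosolic enzyme subunit spread through the cell bodies and processes of VC4 and VC5, with no detectable enrichment at synapses or organelles. This fits its job of farnesylating proteins in the cytosol, after which those substrates go on to associate with membranes.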